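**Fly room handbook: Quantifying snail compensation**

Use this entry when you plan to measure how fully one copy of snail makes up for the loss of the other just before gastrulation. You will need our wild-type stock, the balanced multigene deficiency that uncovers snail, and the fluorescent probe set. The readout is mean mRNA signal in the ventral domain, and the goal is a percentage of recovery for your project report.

The usual approach is one cross, using whichever virgins are available, but that choice changes the answer. Deficiency mothers give a one-copy to two-copy ratio about 0.25 above that from deficiency fathers, which can make partial recovery appear complete.

1. Set up cages in both directions, because one alone conceals the shift.
2. Give deficiency males females from the wild-type control stock, so that maternal genotypes match.
3. Stain stage-matched embryos and controls together. Include genotyped two-copy siblings to detect changes that occur without copy loss.
4. For each cage, divide mean one-copy signal by mean two-copy signal to obtain R. Recovery is 100 × (2R − 1) percent, since an uncompensated copy gives 0.5.
5. Use either value if they agree well enough. Otherwise report both. You can safely write, "Apparent recovery depends on cross direction, probably through maternal genotype." Writing that missing oogenesis genes cause it, or that the paternal value is the true one, goes too far.
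6. Where they differ, give the paternal figure as your working estimate, and verify it with a precise deletion if your conclusion hangs on it.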